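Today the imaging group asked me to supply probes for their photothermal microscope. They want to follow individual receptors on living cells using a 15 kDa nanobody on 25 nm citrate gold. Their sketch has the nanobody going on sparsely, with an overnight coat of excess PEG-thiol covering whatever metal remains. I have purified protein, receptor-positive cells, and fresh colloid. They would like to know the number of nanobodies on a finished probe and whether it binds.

The microscope will see gold whether or not it carries protein, so attachment is my main concern. A nanobody that is simply adsorbed, even first and sparsely, can be undetectable after that thiol treatment and washing. A PEG linker ending in sulfur should save about half. Displacement is only the probable cause, and other groups' results vary, so I will test this with our protein.

1. I will install the linker by reacting nanobody with 20 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in pH 8.6 HEPES-buffered saline, overnight at 4 °C.
2. I will incubate the product with bare colloid for two hours at 4 °C, starting around 50 per particle and titrating to avoid aggregation.
3. Excess 5 kDa methoxy-PEG-thiol goes in for another night at 4 °C, followed by centrifugal washes. Supernatants saved before and after this step will locate any loss.
4. Unmodified nanobody gets identical handling, and I expect little to survive.
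5. I will find the washed particle concentration at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹.
6. I will strip an aliquot with DTT, heat it in SDS for 15 minutes at 95 °C, and spin out the gold. The supernatant goes on SDS-PAGE with a fluorescent stain. PEG moves the bands, so I need modified and unmodified standards.
7. Nanobodies per probe will equal (grams of protein / 15,000 g per mole) / moles of particles represented in the lane.

At a planning figure of 25 per probe, 10¹² particles should yield about 0.6 µg. Each batch still needs measuring, and an empty lane means only less than my faintest visible standard.

Finally, I will compare cell binding with that of PEG-only gold, since capturing soluble receptor can make a weak binder look better than it is.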